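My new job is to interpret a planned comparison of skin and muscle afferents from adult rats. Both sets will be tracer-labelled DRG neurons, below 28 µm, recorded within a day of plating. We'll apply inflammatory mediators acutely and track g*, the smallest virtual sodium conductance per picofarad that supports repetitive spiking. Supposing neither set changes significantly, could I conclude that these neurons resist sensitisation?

I would be inferring an absent response from a flat reading on a scale with a bottom. That inference needs the starting value to lie well above where a response would end. Otherwise, responsive and unresponsive subjects give much the same numbers.

Here the diameter limit selects cells already close to their tipping point. Mediators take small and large neurons to similar final values, so ours have only a short way to go. I could report that we detected no shift in g*, but calling the cells resistant would mistake a limit of the assay for biology.

For an informative comparison, I'll add convertible, transiently spiking neurons above 30 µm from both tissues, and analyse the small ones separately. The sparse evidence suggests falls of about two-thirds for larger skin afferents and nearly half for larger muscle afferents, versus 10–30% in small cells. Every measurement will start at −65 mV and use a freshly determined rheobase, with more than three spikes as the criterion. Since g* may drop all the way to zero, I'll keep such cells and compare absolute changes, adjusting for baseline.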